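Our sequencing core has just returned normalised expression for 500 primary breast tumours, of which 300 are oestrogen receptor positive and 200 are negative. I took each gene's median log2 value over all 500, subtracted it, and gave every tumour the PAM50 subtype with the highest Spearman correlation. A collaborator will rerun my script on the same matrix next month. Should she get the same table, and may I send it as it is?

Standard PAM50 centring samples a subset that is 60% receptor positive, and its weakness is that each draw tips some nearly tied tumours into another subtype. Where that happens, recentring on an equal-weight average of subtype means removes most of the variation. Your cohort, however, already has that proportion, and you used every tumour. With no random draw, the medians and calls will be identical whenever she runs it. Keep your centring and send the table, together with the matrix, medians, centroids and software versions.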